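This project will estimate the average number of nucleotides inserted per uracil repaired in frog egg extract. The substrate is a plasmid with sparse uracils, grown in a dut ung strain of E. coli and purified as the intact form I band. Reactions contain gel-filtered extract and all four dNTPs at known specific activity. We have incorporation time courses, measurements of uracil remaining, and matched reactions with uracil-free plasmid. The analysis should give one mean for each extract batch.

Incorporation arises as the extract removes each uracil and resynthesizes a stretch of DNA. That stretch can be misleadingly short when the substrate has been closed by ligation in vitro, which leaves it relaxed. Here the uracils entered during bacterial growth, and the form I plasmid is already negatively supercoiled. We will therefore use the existing data without adding a gyrase step.

We will first select a time at which repair has finished. We will convert counts to moles of nucleotide using the specific activities, and subtract incorporation into an equal amount of uracil-free plasmid. Moles of uracil repaired will be the starting amount minus the amount remaining.

Mean patch length will equal net moles of nucleotide incorporated divided by moles of uracil repaired. We will calculate this for each batch and report the variation between batches, along with the protein concentration and starting topology.

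The estimate averages over the plasmid's sequence contexts and includes replacement on both sides of a lesion. We will accept it whether short or long, as a description of this substrate in extract.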